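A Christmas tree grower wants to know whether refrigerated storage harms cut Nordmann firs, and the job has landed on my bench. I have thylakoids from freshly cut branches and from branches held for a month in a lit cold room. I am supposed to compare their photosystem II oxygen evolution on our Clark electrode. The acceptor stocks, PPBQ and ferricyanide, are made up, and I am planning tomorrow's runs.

Normally I would use air-saturated buffer and subtract the dark drift, but that leaves any light-driven oxygen uptake hidden in the result. Pine thylakoids have such uptake even with these acceptors, and cold acclimation increases it. If fir behaves similarly, I could report extra consumption as storage damage.

I cannot assume that it does, since purging as a remedy rests on a small amount of pine work. I will split each preparation and measure one portion in air and the other starting from zero oxygen.

For the latter, I will run nitrogen through the closed chamber, with 250 µM PPBQ and 500 µM ferricyanide present, until the trace bottoms out at zero. The sample goes in with the lamp off. It brings oxygen along, so the nitrogen stays on until I see zero again. Then I will stop the flow, seal with no trapped gas and immediately light it for 60 seconds.

I want early drift-corrected slopes and final yields, both net and per unit chlorophyll. If the air traces sag or reverse by comparison, I will use purged values for both treatments. If the pairs agree, the ordinary assay will do.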